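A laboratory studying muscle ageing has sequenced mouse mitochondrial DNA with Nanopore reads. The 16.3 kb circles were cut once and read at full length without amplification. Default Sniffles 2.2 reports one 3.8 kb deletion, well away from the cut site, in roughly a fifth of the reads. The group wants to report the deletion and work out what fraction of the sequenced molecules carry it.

Let a fraction f of the sequenced molecules carry the deletion. Every molecule covers the flanks, giving depth D, while only intact molecules cover the deleted interval, giving D(1 − f). The ratio of central to flanking depth is therefore 1 − f.

For a heterozygous nuclear deletion, that ratio is 0.5. When the event exceeds 50 kb, Sniffles requires a ratio below about 0.66, so noise can erase a large deletion while a smaller one is reported. This entire genome, however, is only 16.3 kb. No deletion within it can reach the size that triggers that filter, and changing `--long-del-coverage` would accomplish nothing. The default call can be used in the ordinary way.

Each full-length read represents one molecule. If J reads contain the deletion junction and W retain the interval, then f = J/(J + W), with a sampling standard error of √[f(1 − f)/(J + W)]. Report the breakpoints from the junction reads and a fraction of about 0.2. Describe it as a fraction of sequenced molecules, since library preparation and sequencing can favour shorter ones.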